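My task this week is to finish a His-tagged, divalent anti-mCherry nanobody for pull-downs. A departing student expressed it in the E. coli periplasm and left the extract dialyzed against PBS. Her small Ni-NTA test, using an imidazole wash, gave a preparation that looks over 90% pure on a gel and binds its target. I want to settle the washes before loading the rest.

A rushed plan would add a detergent wash for a contaminant that has no source here. Nanobodies secreted by Pichia, especially after methanol induction, can hold a yellow pigment that gels miss and salt leaves behind. That is when washing the resin with 1% lauryldimethylamine N-oxide earns its place. Mine came from E. coli and never met Pichia medium. I will load the Ni-NTA as usual, wash with 20 column volumes of buffer containing 20 mM imidazole, elute at 300 mM, and confirm purity and binding.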